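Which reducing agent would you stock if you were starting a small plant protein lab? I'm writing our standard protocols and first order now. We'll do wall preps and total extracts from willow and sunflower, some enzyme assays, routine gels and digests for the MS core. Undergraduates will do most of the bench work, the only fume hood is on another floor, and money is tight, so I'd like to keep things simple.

I'd stock DTT. It covers gels, digests and total extracts, is affordable, and can be used in dilute solution on the open bench, whereas mercaptoethanol really needs a hood. Order 10 to 25 g, make a 1 M stock in water yourself, and freeze single-use aliquots at −20 °C.

I'd write these into the protocols:

1. For total extracts, add 5 to 10 mM DTT just before use at pH 7.5 to 8, with 2 to 5% PVPP, since both plants are rich in phenolics.
2. For acidic wall preps, use PVPP and 10 to 20 mM fresh ascorbate, checking the pH afterwards. DTT is sluggish at pH 4 to 5, so this cheap extra is worth ordering.
3. For gels, use 50 to 100 mM DTT in the final sample and heat at 70 °C for 10 minutes.
4. For digests, use 5 mM DTT at 56 °C for 30 minutes, cool, then add 15 mM iodoacetamide for 30 minutes in the dark. The core may do this for you.
5. For enzyme assays, desalt first, because both reductants interfere with peroxidase and oxidase measurements.

TCEP stays active in acid, but is worth its higher price only if you need disulfide reduction at low pH, the core requires it, or a pilot wall prep from your oldest tissue turns dark brown. Desalting won't remove that color, so test whether 10 mM TCEP with 20 mM DTT and PVPP prevents it in your plants, adding them and readjusting the pH before grinding.

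Order Bradford reagent for protein measurements, since DTT and ascorbate both upset the standard BCA assay.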